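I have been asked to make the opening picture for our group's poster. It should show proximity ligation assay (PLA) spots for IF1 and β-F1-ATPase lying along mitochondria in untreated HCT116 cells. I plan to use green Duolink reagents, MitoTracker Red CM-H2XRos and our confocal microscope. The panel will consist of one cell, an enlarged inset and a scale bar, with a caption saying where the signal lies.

My first thought is whether the dye and the PLA can share a coverslip. Cells loaded with MitoTracker before fixation tend to show fewer spots, and the size of that drop is unknown. If the poster gave spots per cell, I would get that number from whole-cell projections of unstained cells and keep stained ones for the picture.

This panel makes a claim about position only, though. Loaded cells still give enough spots to locate, and I need both signals in the same cell to show one lying on the other. A second set for counting would supply nothing the poster uses.

I will load the live cells at 500 nM for 30 minutes, fix in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100 and carry out the PLA, with the usual control omitting a primary antibody. The overlay must come from a single optical plane, because flattening a stack can put a spot on a mitochondrion that is really above or below it. I am going ahead with one stained set.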